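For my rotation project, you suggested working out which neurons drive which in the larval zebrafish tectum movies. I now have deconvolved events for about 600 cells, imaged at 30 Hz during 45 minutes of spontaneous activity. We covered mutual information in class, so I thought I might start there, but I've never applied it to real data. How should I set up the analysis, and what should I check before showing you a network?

Lagged mutual information is a reasonable start, but call the result functional connectivity. Frames are 33 ms apart and synapses act within a few milliseconds, so it can't establish who drives whom.

- Remove movement frames, duplicate cells and cells with fewer than about 50 events. Binarise the rest.
- For each ordered pair, calculate MI at lags of one to three frames, and at zero lag for comparison. Then condition on the target's previous frame, which gives transfer entropy and reduces false direction from slow calcium signals.
- Build a null by circularly shifting each cell by at least 30 seconds, using the same lag search. Subtract its mean, since MI is biased upwards. Control the false discovery rate at 5%, pooling nulls across rate-matched pairs for enough resolution.
- Tectal assemblies fire together, so many pairs will pass. See which survive conditioning on local population activity.

Before showing me a network, check whether edges replicate across the two halves, whether hubs are just the brightest or busiest cells, and whether the strongest edges join touching cells, which suggests signal bleed. Also check that direction doesn't follow scan order.

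Try 50 cells first, and bring the raster, a plot of score against distance, and raw traces for ten top pairs. If direction doesn't replicate, mapping the assemblies is a good rotation project too.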